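Selenite clings to marine algae even after a saline rinse. Extract those cells, and the selenite on the outside goes into your figure for the inside. Washing with phosphate removes more of it, probably by competing for surface sites.

Now picture bacteria in a flow chamber. The gentle current used for growth leaves loose clumps lying on the glass, and the microscope counts them as attached biofilm. Until you flush harder, a badly defective mutant can look passable. In both cases, being next to something gets recorded as being part of it.

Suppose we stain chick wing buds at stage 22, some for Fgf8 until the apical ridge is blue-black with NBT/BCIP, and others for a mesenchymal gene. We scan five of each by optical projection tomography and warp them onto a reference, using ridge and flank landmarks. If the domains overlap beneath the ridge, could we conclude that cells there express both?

Once again, we would be deciding membership with a method that barely tells neighbours apart, and such methods exaggerate it. Think of ridge signal as the clinging selenite, and mesenchyme as the cell interior. That blue-black deposit hides the autofluorescence we need for landmarks. You might guess that the warp would push the signal outward, leaving a gap. In fact it maps into the mesenchyme, probably through both poor landmarks and limited resolution. So our coexpressing cells may not exist.

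No wash will help, because this mixing happens in the data. Flag the overlap as probably artefactual. Repeat Fgf8 with a peroxidase-linked antibody and fluorescent tyramide, leaving out glutaraldehyde. That can shrink the overlap, but the map still won't reliably separate touching layers. Before claiming coexpression, double-label one bud and examine sections.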